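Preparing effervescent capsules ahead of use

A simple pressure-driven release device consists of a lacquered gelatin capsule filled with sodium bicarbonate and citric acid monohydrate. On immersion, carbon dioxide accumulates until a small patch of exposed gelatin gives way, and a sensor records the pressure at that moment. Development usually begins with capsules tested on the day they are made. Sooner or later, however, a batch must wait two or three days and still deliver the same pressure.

Dry the air in which you assemble and pack the capsules, and leave the acid undried. Little water crosses the lacquer, so the monohydrate's own water helps drive the reaction. Removing it slows gas generation while the wet outlet apparently continues to weaken. The capsule then opens late, having lost perhaps 60% of its burst pressure.

For size 000, use about 420 mg of powder, with 1.2 parts bicarbonate to one part acid by mass. Mix, fill and seal with UV-curing glue at 15–19% relative humidity, then heat-seal in foil in the same air. Store at room temperature without desiccant, since cold and desiccant both embrittle shells. After three days, expect similar pressure but slower firing.

Where constant timing makes dried acid necessary as well, protect the outlet with an enteric coating while pressure builds in acidic fluid, and use water-permeable polyurethane beside the powder.

This guidance rests on limited bench evidence, so compare pressure traces from at least five fresh and five stored capsules against your required pressure.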